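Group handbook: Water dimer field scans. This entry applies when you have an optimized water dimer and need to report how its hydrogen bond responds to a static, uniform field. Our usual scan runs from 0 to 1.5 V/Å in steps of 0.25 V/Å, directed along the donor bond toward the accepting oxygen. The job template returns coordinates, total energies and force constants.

1. Report strength as D(F) = 2E_water(F) − E_dimer(F), optimizing the single water molecule in each field with its dipole aligned. A zero-field reference would credit the hydrogen bond with stabilization that separate molecules also receive.

2. Disable automatic reorientation and retain one conformer, so that successive points are comparable. Use CCSD/aug-cc-pVTZ for geometries and harmonic frequencies.

3. Obtain CCSD(T) energies, extrapolating the triple- and quadruple-zeta correlation parts as (64E₄ − 27E₃)/37 to reduce basis error. Record that D includes monomer deformation and reorientation.

4. Find the donor O–H stretch from its displacements and plot ν(F) − ν(0) beside D. An increasing red shift qualitatively corroborates strengthening above about 0.5 V/Å. Include monomer shifts, because free water responds too.

5. Follow D wherever the curves disagree. Around 0.5 V/Å, the stretch can soften although binding weakens slightly. This onset is only coarsely known, so locate it in your scan.

6. Do not substitute the H···O distance or force constant. The distance can plateau as binding grows, and the force constant describes the well's curvature rather than its depth.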